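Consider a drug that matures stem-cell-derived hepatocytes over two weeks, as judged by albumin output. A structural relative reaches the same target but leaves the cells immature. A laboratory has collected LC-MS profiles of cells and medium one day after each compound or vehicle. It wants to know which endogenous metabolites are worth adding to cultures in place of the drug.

The usual choice is the largest cellular increases, which wrongly treats accumulation as evidence of activity. For a cellular amount C,

dC/dt = synthesis + uptake − consumption − export.

If export outpaces supply, C falls even while production rises. Direction therefore cannot disqualify a candidate.

An exported amount n raises the medium concentration by n/V. Because the medium volume V is commonly hundreds of times the cell volume or more, that rise can escape peak picking. Hence, integrate raw medium signals at every candidate's mass and retention time, using no threshold. Reward increases and treat absence as inconclusive.

Next, write approximately:

drug response = shared effects + maturation-linked effects.

The inactive relative estimates the first term. It follows that the best candidates distinguish the drug from both controls, by ANOVA and Tukey's test, while the relative tracks vehicle. Other differences between the compounds follow, and shared effects rank last regardless of magnitude.

This reasoning shows what is possible, but practical evidence is sparse. Establish activity by adding the exact molecules at graded doses and measuring albumin and survival.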